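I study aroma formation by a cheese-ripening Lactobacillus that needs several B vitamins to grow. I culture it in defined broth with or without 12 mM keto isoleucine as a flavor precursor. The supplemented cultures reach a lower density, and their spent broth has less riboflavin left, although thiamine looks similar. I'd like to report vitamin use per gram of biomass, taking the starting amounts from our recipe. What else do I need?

You need riboflavin measurements from both finished broths before inoculation. Keto isoleucine can deplete this vitamin without any cells, so the recipe may credit your bacteria with riboflavin they never received. Similar thiamine is no reassurance, because it barely falls even when it forms adducts.

Losing over half is plausible, though that rests on limited evidence from mammalian medium. Check yours by LC-MS with labeled riboflavin, and incubate sterile tubes alongside. Calculate use from each broth's measured start, subtracting sterile losses. If the starts differ, equalize riboflavin, confirm by assay and retest growth.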